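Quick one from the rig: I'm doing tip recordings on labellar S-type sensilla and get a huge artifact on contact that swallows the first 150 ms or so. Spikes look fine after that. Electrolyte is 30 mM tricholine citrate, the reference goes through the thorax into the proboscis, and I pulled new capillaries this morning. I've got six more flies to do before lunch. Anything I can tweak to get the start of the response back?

That sounds like the amplifier saturating from a DC offset at contact, most often caused by poorly chlorided silver wires. Changing capillaries can easily scrape the coating. Try these in order, testing on a spent fly:

1. Lower the gain and set the high-pass filter to about 100 Hz, or up to 300 Hz if needed. If you have a TastePROBE, check that its offset compensation is engaged.
2. If either silver wire looks shiny or patchy, clean it, leave it in bleach for 10 to 15 minutes and rinse well.
3. Refill the capillary, flick out bubbles and check that the reference is well seated and wet. Wick the tip just before contact, since evaporation concentrates the solution.
4. If the artifact changes when you move, ground yourself and the manipulator, and touch only the sensillum tip.
5. If nothing helps, try an older capillary or break one back to about 10 to 20 µm, in case today's tips are too fine.

A flat-topped trace means clipping, and those spikes are lost, whereas spikes riding on a slow swing can often be recovered by filtering offline. If it persists, count from 200 to 700 ms after contact in all flies, including controls. That is a commonly used window, although it misses the initial burst.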